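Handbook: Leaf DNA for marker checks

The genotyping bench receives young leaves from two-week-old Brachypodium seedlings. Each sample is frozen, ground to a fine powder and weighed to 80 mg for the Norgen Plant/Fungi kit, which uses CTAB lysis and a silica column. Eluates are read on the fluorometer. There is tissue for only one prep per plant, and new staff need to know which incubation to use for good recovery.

1. Check the species before setting the block. With this kit, young eudicot crop leaves often yield more after room-temperature lysis, possibly because heat frees mucilage that impairs column binding. Brachypodium is a grass, and omitting heat is likely to cost it some DNA.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A, then vortex for 20 seconds to wet all the powder.
3. Incubate at the usual 65°C for ten minutes, because heat aids recovery here.
4. Finish as the kit directs, since these samples need no modification.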